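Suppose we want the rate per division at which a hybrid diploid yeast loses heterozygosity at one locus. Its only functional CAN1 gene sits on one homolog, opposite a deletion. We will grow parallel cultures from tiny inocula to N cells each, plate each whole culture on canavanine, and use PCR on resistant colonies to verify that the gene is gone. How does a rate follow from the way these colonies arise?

Begin with a cell that loses CAN1 during growth. Its descendants can form colonies on canavanine, and PCR separates them from point mutants that still carry the gene.

Growing from a tiny inoculum to N cells takes approximately N divisions. If loss occurs independently with a small probability μ per division, the number of events per culture is approximately Poisson, with mean m = μN. Provided cells with a loss form colonies, the fraction of cultures with no verified loss is P0 = exp(−m). It follows that μ = −ln(P0)/N. Choose the culture size so that some cultures have losses and others have none.

Does an event also need a minimum number of SNPs behind it? That question arises when tracts are called from diploid short reads. In hybrid yeast, those resting on fewer than ten SNPs sometimes include genotypes that the line's spores do not bear out. But our derivation contains only a cell count and a fraction of cultures, scored by selection and PCR. Neither quantity depends on a SNP call.

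We therefore score every culture with a verified loss as positive and calculate μ directly from P0.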